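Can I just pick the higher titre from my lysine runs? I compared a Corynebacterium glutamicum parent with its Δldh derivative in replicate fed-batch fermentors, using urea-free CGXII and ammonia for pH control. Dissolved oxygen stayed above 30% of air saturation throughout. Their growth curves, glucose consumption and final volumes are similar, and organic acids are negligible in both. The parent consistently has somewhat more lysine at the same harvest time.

Yes, choose the parent, provided the gap exceeds your replicate scatter. Rankings can mislead in oxygen-limited, urea-free cultures, where Δldh makes less acid, draws less ammonia and may grow poorly until urea is added. Your cultures stayed aerobic, with little acid and matching growth, so there is no such deficit to rescue. Report titre, yield as lysine formed per glucose consumed, and productivity as lysine formed per litre per hour. With similar sugar use, volume and duration, all three should point the same way.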